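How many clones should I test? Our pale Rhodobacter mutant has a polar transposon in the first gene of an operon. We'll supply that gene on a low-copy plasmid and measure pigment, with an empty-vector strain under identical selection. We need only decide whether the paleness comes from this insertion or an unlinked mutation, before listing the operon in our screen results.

Antibiotic effects on colour would be a common worry, but your matched control covers them.

Your construct does share sequence with its target, and such pairs may recombine and restore neighbouring functions. This probably explains why one-gene plasmids can revive downstream expression, giving undue credit to the supplied gene. It could happen here, but it misleads only when you are choosing among genes within the operon. Whether the plasmid supplies a product or mends the locus, it reverses damage done by the insertion. A crossover there wouldn't repair an unlinked mutation.

Test three independent transformants beside wild type and empty vector, as usual. If pigment returns only with the insert, list the operon.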